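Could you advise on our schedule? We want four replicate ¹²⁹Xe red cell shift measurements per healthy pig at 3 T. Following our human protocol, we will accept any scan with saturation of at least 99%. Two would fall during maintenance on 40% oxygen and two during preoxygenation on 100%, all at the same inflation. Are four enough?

Your definition of a replicate comes from another species, and rules moved that way predict more resemblance than may exist. Similarly, experience with HIV antibodies can overstate how readily macaques reject other antibodies delivered by gene therapy, possibly because the HIV ones are unusually mutated.

Here the human saturation plateau makes two conditions look like one, so you would count a real response as poor repeatability. The pig shift falls with oxygenation, opposite to ours, and appears to lose about 2 ppm between your settings despite full saturation. The membrane peak barely moves.

Put all four replicates at one oxygen setting, after about 20 minutes of settling, and measure arterial oxygen pressure before each. If you need both settings, replicate each separately, randomize their order, and model the shift against that pressure.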